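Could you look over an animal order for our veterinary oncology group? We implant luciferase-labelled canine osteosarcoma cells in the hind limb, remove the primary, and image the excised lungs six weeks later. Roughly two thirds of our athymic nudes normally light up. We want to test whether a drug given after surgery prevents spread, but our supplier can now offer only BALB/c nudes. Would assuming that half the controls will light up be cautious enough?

It may not be. A new host can develop metastases just as often, yet keep them so small that almost no lungs glow, however many mice you buy. Make histology your primary endpoint. Pilot about ten untreated BALB/c nudes, image the lungs, and then section every one at even intervals, including the dark ones. Base your order on the proportion with tumor in those sections. Findings vary between laboratories and may not extend to your canine line, so check what fraction of histology-positive lungs the camera catches before relying on it.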